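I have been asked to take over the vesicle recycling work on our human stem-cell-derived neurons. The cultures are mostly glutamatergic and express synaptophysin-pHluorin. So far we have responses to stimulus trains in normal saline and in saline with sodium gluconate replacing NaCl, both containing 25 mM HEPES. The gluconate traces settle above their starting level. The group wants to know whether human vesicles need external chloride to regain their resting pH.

Each retrieved vesicle takes in some bath, so its pump has to titrate our HEPES. In normal chloride that hardly affects the endpoint. In low chloride, the pump is thought to stall after delivering a limited number of protons, because chloride efflux no longer supports the glutamate entry that balances their charge. Trapped buffer would then set the final pH. Our matched HEPES cannot control for this, and the plateau could vanish with less buffer or another substitute.

My priority is therefore six solutions: chloride, gluconate and non-buffering methanesulfonate, each with 5 and 25 mM HEPES. I will avoid iodide, which passes through many chloride conductances. The evidence is thin and may not transfer to human cells, so I need all six.

I will switch solutions just before recording to limit cytosolic changes. A luminal VGAT antibody will mark GABAergic boutons for separate analysis.

Substitution shrinks responses, so I will scale baseline to 0 and the end of stimulation to 1, then fit F(t) = P + (1 − P) × exp(−t/τ), leaving the plateau P free.

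That decay mixes retrieval with acidification. To isolate acidification, I will rapidly apply MES saline at pH 5.25 immediately after stimulation, image at about 5 Hz and fit the decay of the protected fluorescence. An unstimulated quench gives me background and exchange speed. A control time constant near 5 seconds at room temperature is my rough guide.

If the plateau resists acid, it is internal, although that does not tell me its cause. I can then define f(pH) = 1/(1 + 10^(1.35 × (7.09 − pH))), calculate q = f(5.6) + P × [f(7.3) − f(5.6)], and obtain pH = 7.09 − log10(1/q − 1)/1.35. A 10% plateau means roughly pH 6.3.

I will credit chloride only with what survives both substitutes and both HEPES levels. If only slowing survives, chloride speeds acidification and the plateau depends on buffering. If the plateau survives everywhere, I will examine retrieval, free calcium and a true chloride requirement.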